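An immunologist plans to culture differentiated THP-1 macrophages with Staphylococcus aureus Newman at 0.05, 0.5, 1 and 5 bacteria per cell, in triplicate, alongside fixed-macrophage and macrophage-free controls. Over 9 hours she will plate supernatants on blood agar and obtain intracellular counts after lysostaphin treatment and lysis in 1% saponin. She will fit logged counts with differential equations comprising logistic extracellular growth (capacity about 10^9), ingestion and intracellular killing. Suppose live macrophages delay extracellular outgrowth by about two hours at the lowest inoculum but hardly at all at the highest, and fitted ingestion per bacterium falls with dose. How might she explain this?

Let's put in rough numbers, assuming 200,000 macrophages in a millilitre. We start with 10^4 to 10^6 bacteria, doubling perhaps every 30 to 40 minutes. A two-hour delay is three or four doublings, equivalent to removing about 90% early on. At the lowest dose, that takes well under one bacterium per macrophage. At the highest, each cell must ingest five to seven per hour just to match growth, and unchecked bacteria reach 40 to 80 per cell within two hours. We can easily outrun a finite uptake rate.

Could the logistic curve create this pattern by misdescribing crowding? Even our highest inoculum starts near 0.1% of capacity and needs roughly three to four hours of growth to reach 10%. The contest with macrophages is largely settled while growth is nearly exponential. Crowding errors mainly affect late points, the controls would expose them, and the delay itself is observed independently of the equation.

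She can reasonably explain the result as saturable phagocytosis. Macrophages remove a large fraction of a small inoculum but a small fraction of a large one, even if each ingests more in total. We would fit a saturating ingestion term across doses and check it against early intracellular counts.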